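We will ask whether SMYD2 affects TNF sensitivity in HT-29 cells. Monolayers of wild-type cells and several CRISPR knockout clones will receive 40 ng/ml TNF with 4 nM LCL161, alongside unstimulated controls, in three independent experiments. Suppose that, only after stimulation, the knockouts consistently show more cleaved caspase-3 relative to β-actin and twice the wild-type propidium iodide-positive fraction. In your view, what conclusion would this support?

The result would support the conclusion that SMYD2 protects HT-29 cells against death induced by TNF with LCL161, and that its loss sensitises them to apoptosis under this treatment.

The two readouts complement each other. Cleaved caspase-3 indicates activation of the apoptotic machinery, while the doubled propidium iodide-positive fraction shows that more cells actually lose membrane integrity. Because the difference appears only after stimulation, it reflects a greater response to the treatment and cannot be put down to knockouts that are already dying. Agreement across several clones and three independent experiments makes a clonal peculiarity or a single bad culture unlikely.

One might wonder whether monolayer growth produces the difference, since flat cultures lack the oxygen gradients and three-dimensional contacts of a tumour. However, both genotypes grow in the same format, and the unstimulated controls show that the knockouts tolerate it. Culture conditions may set the overall sensitivity, but the difference between the lines still follows SMYD2 status. Tumour architecture would matter for a claim about tumours, whereas your question concerns HT-29 cells, for which this is a suitable test.

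LCL161 belongs in the wording of the conclusion because it antagonises the cIAP proteins that normally steer TNF signalling towards survival. Propidium iodide alone does not identify the mode of death, but together with caspase-3 cleavage it supports reporting that SMYD2 loss enhances TNF/LCL161-induced cell death, with increased apoptosis.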